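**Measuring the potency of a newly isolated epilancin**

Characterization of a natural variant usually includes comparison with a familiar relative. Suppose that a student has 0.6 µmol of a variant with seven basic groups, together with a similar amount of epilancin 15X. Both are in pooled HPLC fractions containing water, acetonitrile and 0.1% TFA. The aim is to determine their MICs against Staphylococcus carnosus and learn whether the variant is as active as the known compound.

Most workers would dry the fractions and add water, assuming that any remaining trifluoroacetate will be too dilute to influence bacteria. However, it stays paired with the cationic peptide and can cause potency to be seriously underestimated. Neither further drying from water nor allowing for its weight removes it. The remedy is repeated drying from dilute hydrochloric acid, which drives it off as TFA. Set aside four to five days and handle both peptides identically.

1. Add enough water for the fractions to freeze solidly, then lyophilize. Keep a small untreated portion.
2. Calculate the volume of 2 mM HCl. One equivalent in mL is µmol of peptide × basic groups ÷ 2. For the full amount of variant this is 2.1 mL, so about 4.2 mL supplies two equivalents.
3. Dissolve the solid in that acid. Do not substitute a much stronger solution, which may degrade dehydroamino acids.
4. Freeze in liquid nitrogen and lyophilize overnight until dry.
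5. **Repeat the acid addition and drying at least two more times.**
6. Take up the chloride salt in sterile water. Determine the concentration at this stage to account for handling losses and the lighter counterion.
7. Check by mass spectrometry that the peptide is intact. Demonstrating trifluoroacetate removal takes a separate measurement, either ion chromatography or fluorine NMR.
8. Prepare doubling dilutions spanning final concentrations of 20 to 0.01 µM in brain-heart infusion broth. Inoculate at 10⁵ CFU/mL and read after 18 hours at 37 °C. Expect an endpoint around 0.16 µM for epilancin 15X.

Support for this practice comes from epilancin 15X, and neither the mechanism nor a precise gain is established. It is a reasonable default for a close variant, but run the untreated portion in parallel at the same molarities. Use replicates, because endpoints commonly differ by one well. Unrelated peptides may gain nothing, and material that has never met TFA needs no exchange.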